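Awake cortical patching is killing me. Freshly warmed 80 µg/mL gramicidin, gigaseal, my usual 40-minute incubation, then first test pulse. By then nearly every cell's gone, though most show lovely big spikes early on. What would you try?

Drop the blind 40 minute wait, which is longer than many awake recordings last. Fresh, warm gramicidin at 80 µg/mL can perforate within ten minutes, and those big early spikes suggest you already have access.

Run small test pulses every 10 to 20 seconds from sealing, and start once access is reasonably steady below about 100 MΩ, with the essential measurement first. If it isn't there by ten minutes, change pipettes, since slow patches seldom become usable. That cutoff is approximate, so extend it if your successes cluster near it.

A smooth fall, even over a few minutes, means perforation, while an abrupt drop suggests rupture. With high chloride in the pipette, a GABA reversal near 0 mV confirms rupture.

If they are rupturing, avoid suction after sealing and leave series resistance compensation off. Then try front-filling with gramicidin-free solution or halving the concentration, allowing for slower perforation. If losses coincide with movement, use a smaller craniotomy, agarose and more habituation. Failing that, establish the timing under anaesthesia first.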